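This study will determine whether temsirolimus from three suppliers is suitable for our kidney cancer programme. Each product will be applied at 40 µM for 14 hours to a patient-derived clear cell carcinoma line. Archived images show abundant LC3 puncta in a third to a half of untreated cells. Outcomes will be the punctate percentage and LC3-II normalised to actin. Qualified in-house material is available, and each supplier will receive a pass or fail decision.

A hasty analysis that tests for an increase over vehicle could fail every supplier whose product works. This line probably has high basal flux, and mTOR inhibition may shrink its LC3 pool by hastening autophagosome degradation.

The direction of the test will therefore be fixed before supplier data are examined. In-house material will be assayed in at least three independent runs with matched medium and subconfluent density, and its treated-to-vehicle ratios will define the limits. This calibration is necessary because support for a decrease is confined to a single line at high dose.

If calibration shows a decrease, passing will require all of the following:

1. Both LC3 outcomes are below vehicle and inside the limits.
2. Adding 40 µM chloroquine prevents the decrease.
3. Phospho-S6, relative to total S6, is lost without chloroquine.

Products giving unchanged or higher LC3 will then be quarantined and retested. If calibration shows an increase, upward limits will apply. Viability will be recorded throughout. Runs with a failed reference or no accumulation under chloroquine alone will be excluded.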